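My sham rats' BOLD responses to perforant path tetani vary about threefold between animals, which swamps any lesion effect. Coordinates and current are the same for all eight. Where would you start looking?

I'd first check whether the tetani trigger afterdischarges in some rats and not others. A fixed current can straddle the threshold, and a hippocampal seizure can be outwardly invisible under sedation. Typically the first response is prolonged and the next two look reduced, while late ones can be larger than in unaffected rats, so dropping the first train won't fix it.

Plot each rat's whole hippocampal time course, without high-pass filtering or epoch zeroing, relative to the rest before the first train. Look for responses that far outlast the train, spread unusually widely, or leave the baseline shifted for minutes. If first responses fall into brief and prolonged clusters, classify each session blind, average its stable late trains and see whether the spread shrinks within classes. That would be suggestive, but a dentate recording under the same sedation settles it. If you find afterdischarges, shorten the trains or lower the current.

Next comes effective stimulus strength, since a few hundred microns in the angular bundle changes how many fibres the same current recruits. That tends to give similarly shaped responses of graded size. Compare amplitude with tip position on your anatomical scans or histology. In future, set the depth using the dentate field potential and choose each rat's current from its input-output curve, say at half the maximal population spike. Check that this stays below afterdischarge threshold during a tetanus.

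Third is physiology. Plot amplitude against CO2 or breathing rate, temperature and time since induction. Keep the rats at 37 °C and start at a fixed delay after turning down any isoflurane. A brief forepaw or 5% CO2 run is a useful control, because if that response scales with the hippocampal one, the cause is probably systemic.

Also overlay your ROIs on the raw functional images, as electrode dropout can remove different amounts of dentate in each animal. Use an anatomical ROI that avoids it in all eight.

If the spread survives all this, express responses relative to a mild test train in each rat, or scan before and after lesioning. Screen the lesioned animals too, because a shift in seizure threshold could pass for a change in transmission. If there are two classes, compare lesion with sham within each, and also report the class counts and the comparison using all rats.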